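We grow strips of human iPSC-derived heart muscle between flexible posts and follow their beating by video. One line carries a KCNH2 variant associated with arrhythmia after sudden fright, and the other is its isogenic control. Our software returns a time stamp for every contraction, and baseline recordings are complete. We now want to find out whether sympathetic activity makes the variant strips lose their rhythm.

Supply the muscle with sympathetic neurons carrying the variant, and stimulate those neurons. This follows from how the time stamps arise. Each interval depends on the muscle and on the signals reaching it. KCNH2 also acts in neurons, where variants can cause hyperactivity. Bath isoprenaline omits that firing, local release and co-transmitters, so it can steady tissue that nerves would disturb, whichever instrument records the beats.

Allow twelve weeks.

1. Embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen, in Neurobasal-A with B27, N2 and ascorbate.
2. Supply 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT on days 0–5.
3. Add 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28). Confirm PHOX2B, TH and DBH.
4. Fuse day-40 organoids to four-week muscle (80% cardiomyocytes, 20% fibroblasts) for six weeks in equal parts neural and cardiac media. Build all-control, all-variant and control-muscle/variant-neuron tissues. The last isolates the neurons' contribution.
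5. Film a baseline at the calcium concentration giving half-maximal contraction. Add 100 nM atropine to block cholinergic input, then 30 µM nicotine.
6. Because the response can fade, analyze the first 30 seconds. Calculate the standard deviation of intervals, subtract its baseline value and compare genotypes. Smooth acceleration also raises this number, so inspect the traces.
7. Separately test 1 µM isoprenaline, 1 µM propranolol pretreatment, and 50 µM mexiletine before repeat nicotine. Neuronal irregularity can resist propranolol. Mexiletine affects both cell types, and this dose exceeds clinical levels.
8. Verify propranolol-reversible acceleration in controls, and report nonresponders, expecting about a third. Give nicotine to neuron-free variant strips, repeat it without mexiletine to check desensitization, and confirm afterdepolarizations by voltage recording.

The evidence comes from rings of one genetic background, so establish coupling in your strips first.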